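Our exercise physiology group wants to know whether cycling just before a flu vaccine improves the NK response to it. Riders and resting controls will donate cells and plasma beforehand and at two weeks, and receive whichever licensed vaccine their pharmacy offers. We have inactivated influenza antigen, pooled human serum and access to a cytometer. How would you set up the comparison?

Most people compare CD107a and CD25 in pooled serum, but its existing influenza antibodies support both at every visit, potentially concealing any exercise benefit. CD25 tracks IgG and type I interferon, with no demonstrable IL-2 requirement.

Compare your groups on two changes instead. Measure cellular change by IFN-γ, using one serum lot both whole and protein G-depleted, within cytomegalovirus strata. Measure antibody-driven change by CD107a, exposing the same baseline cells to each participant's paired plasmas, within vaccine type. Intramuscular vaccines can increase this, but experience differs among labs, so confirm it in your controls.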